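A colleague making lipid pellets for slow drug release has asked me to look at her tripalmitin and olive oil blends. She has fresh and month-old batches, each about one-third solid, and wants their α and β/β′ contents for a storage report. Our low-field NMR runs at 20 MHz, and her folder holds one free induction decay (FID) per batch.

Restricting α to 11–13 µs Gaussians, exp[−½(t/T)²], within a distribution fit comes first. With one function per phase, leftover β/β′ signal can masquerade as α and reverse which form dominates.

I'll reacquire with CPMG echoes after the FID and solve for non-negative amplitudes. My β/β′ set combines exp[−½(Bt)²]·sin(At)/(At), over A = 0.145–0.190 rad/µs, with 17–45 µs exponentials. I'll tune B on aged pellets and lock it. Slower exponentials represent semisolid (0.05–2 ms) and oil (2–1200 ms). Each class's share is only semi-quantitative, and I'm borrowing cocoa butter windows, so her pellets need a diffraction check.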